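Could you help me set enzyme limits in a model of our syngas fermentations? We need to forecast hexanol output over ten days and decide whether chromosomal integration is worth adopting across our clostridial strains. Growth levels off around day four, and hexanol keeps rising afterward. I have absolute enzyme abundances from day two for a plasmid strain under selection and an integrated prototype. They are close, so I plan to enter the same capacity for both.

Your measurements come from day two, yet six of the ten forecast days follow the end of growth. Plasmid expression can decline under selection while integrated expression holds or increases. Equal capacities would erase the very difference that might justify integration.

Run both strains in triplicate with the same pH regime and, where resistance allows, the same antibiotic exposure. Harvest each as its own density curve flattens, before any decline, with gas still supplied. Give that harvest priority, and add early exponential samples if you can.

Measure enzymes against peptide standards in nanograms per microgram of soluble protein, checking operon totals as well as the whole pathway. Calculate retention as late divided by early abundance, with values clearly below one indicating fading. Use each strain's early values for growth and its late values around the plateau. Treat extension to day ten as an assumption.

The evidence linking late abundance to output is limited and correlative. Check the forecast against measured final titers, and base the integration decision on those if they conflict.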